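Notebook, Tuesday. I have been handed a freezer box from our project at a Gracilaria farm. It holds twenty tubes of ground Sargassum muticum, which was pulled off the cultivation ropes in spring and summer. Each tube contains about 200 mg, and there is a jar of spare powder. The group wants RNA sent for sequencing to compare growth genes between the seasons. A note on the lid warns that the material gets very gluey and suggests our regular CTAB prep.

Sequencing reads from seaweed come from whatever RNA survives lysis and separation from the rest of the tissue, so I need to think about what could take it away from me here.

If these tubes held the farm's crop, I would question the note. Agar-producing reds carry relatively little that interferes with purification, and the priority is to stop RNases quickly. Guanidine followed by a silica column gets around four times as much from them as CTAB does, or more, however gluey they seem.

But what I have is Sargassum, a brown alga. Its glue is largely alginate, and it comes with plenty of phenolics. That is the sort of material on which columns struggle and CTAB repays the extra handling. The note is right.

I will do the regular prep, with chloroform but no phenol, then lithium chloride precipitation and DNase. Species and season can shift recovery, so I will run three aliquots from the spare jar first. If there is enough RNA and 28S/18S reaches 1.0, I will start on the box.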